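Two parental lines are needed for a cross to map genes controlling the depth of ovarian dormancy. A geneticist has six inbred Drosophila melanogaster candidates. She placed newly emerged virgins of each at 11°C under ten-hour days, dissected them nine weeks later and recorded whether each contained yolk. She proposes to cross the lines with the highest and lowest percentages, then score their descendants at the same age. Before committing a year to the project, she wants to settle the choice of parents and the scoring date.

Start from what produces a positive score. A female counts if at least one chamber is at stage 8 or beyond on the day she is dissected. She can enter that class by making yolk and leave it by losing her yolky chambers. Between two dates, therefore:

New positive fraction = old positive fraction + fraction entering − fraction leaving.

At eclosion the fraction is zero. Deposition probably starts before arrest takes hold, so entries dominate and roughly half become positive within one to two weeks. Losses then dominate, giving a minimum near week three. Resorption is the likely cause, though it is inferred because no female is dissected twice. Finally, arrest weakens without rewarming, and about half are positive by weeks six to nine.

A week-nine value thus reflects both depth of arrest and escape from it. A line that arrests deeply but resumes early can match one that never arrests deeply. Crossing the week-nine extremes could map maintenance instead of depth. Separating the two requires these steps:

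1. Sample every line at weeks 0, 1, 2, 3, 4, 6 and 9, using at least four independent vials of ten each time.

2. Calculate p, the positive females divided by the n dissected. Record the highest stage and any degeneration as well.

3. Attach the standard error, sqrt(p(1−p)/n). With forty females near 50%, the 95% margin is about 15 points before vial variation.

4. Take each line's lowest p after the initial rise as its measure of depth, with lower values meaning deeper arrest. Treat the subsequent climb as a separate trait.

5. Rewarm spare females after three weeks and look for mature eggs within a week, so that a line unable to make eggs is not mistaken for a dormant one.

6. Choose parents whose minima clearly differ, and score descendants at that time, using both dates if the parents' timings differ.

The expected schedule has a narrow evidence base, so her own curves should decide the date.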